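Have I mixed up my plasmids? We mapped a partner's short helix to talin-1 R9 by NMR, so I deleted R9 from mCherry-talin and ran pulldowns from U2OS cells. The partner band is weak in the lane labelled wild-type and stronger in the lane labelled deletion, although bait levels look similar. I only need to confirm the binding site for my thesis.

The telling detail is R9, which binds talin's head and helps keep the molecule closed. Your labels may well be right. Below saturation, pulldown signal roughly reflects each site's accessible fraction divided by its dissociation constant, added across sites. Wild-type can hide most of its similar bundles, so removing R9 may uncover more binding than R9 supplied. Switching to a destabilising point mutation could have the same effect.

Repeat the comparison until you have at least three experiments, normalised to captured talin, with mCherry alone as background. Then replace the helix's most buried hydrophobic residues with alanine, which should eliminate the extra binding. Also pull down with short fragments covering R9, other candidate bundles and a likely non-binder, leaving out the dimerisation domain. If other bundles bind, report additional sites alongside your NMR assignment.

The blot alone is thin evidence that talin has opened. Before writing that, test an independent activating mutation in both the intact and R9-deleted backgrounds.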